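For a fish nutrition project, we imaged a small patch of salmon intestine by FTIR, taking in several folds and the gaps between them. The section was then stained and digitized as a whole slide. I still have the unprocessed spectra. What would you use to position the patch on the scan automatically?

I would use restricted mutual information. Plain mutual information (MI) rewards folds landing on glass, even when glass has its own label, so matches drift toward emptier areas.

Identify blank pixels from unprocessed absorbance and near-white stain color, then cluster the rest at matching resolution. Pick the placement maximizing MI + m·ln(0.75) + b·ln(1 + 0.25m/b), computing MI with natural logs over all labels. Here m is the fraction blank in one image only, and b the fraction blank in both. Skip the final term if b is zero. Fish tissue is untested, so verify that the folds' internal layers line up.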